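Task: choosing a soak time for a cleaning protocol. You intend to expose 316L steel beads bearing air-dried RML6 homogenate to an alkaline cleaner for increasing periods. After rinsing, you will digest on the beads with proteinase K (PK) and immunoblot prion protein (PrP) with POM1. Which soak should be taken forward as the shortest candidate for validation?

Where the choice goes wrong: Resistant PrP on these beads survives as fainter bands at undigested positions. If you look only for a core 6–8 kDa smaller, an inadequate soak can appear sufficient, or its lane can be discarded as a digestion failure.

What to run: Pair every time point with uninfected beads given identical drying, soaking and rinsing. Include unsoaked beads of both kinds and both free homogenates, with and without PK. Persistence against this control distinguishes infected beads, although its performance relative to the shift criterion has not been formally assessed.

If uninfected beads retain bands, or free infected homogenate does not shift: Digestion is incomplete. Adjust it and rerun.

If unsoaked controls are weak or blank before PK: Check coating and recovery before interpreting the series.

If the controls pass: Reject every soak that leaves PrP on infected beads, at either position. A blank does not demonstrate loss of infectivity, so take the shortest consistently blank soak forward to an infectivity assay.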